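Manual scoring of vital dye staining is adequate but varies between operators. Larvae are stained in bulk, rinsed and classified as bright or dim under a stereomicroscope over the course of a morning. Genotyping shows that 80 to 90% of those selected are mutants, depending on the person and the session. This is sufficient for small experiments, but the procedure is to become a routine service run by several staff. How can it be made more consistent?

Fix the interval between rinsing and scoring first. Many vital dyes fade or wash out over a morning, so the same larva may be classified differently early and late. Differing personal thresholds are the next likely cause, followed by variation in staining.

1. Stain in staggered batches small enough to score within 20 to 30 minutes, each after the same wash period.
2. Standardize larval age, number per volume, dye concentration, time and temperature. Single-use dye aliquots and mesh baskets make this easier.
3. Fix magnification, illumination and room lighting, and score one named anatomical region against reference photographs.
4. Add an uncertain category, and exclude or genotype those larvae. This sacrifices some yield for purity.
5. Include known wild types in each session, and check the selected fraction against the Mendelian expectation without treating it as a quota.
6. Qualify staff on a blinded set, then regularly genotype samples of selected and rejected larvae, logging operator and time since rinsing.

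To identify the main source, have two people independently score the same 50 larvae in numbered wells, just after rinsing and then hourly, and genotype them. Shared drift points to timing, while disagreement at one time points to thresholds.

Adopt the interval that best separates genotypes, which may not be the earliest. With LysoTracker Red, npc1 mutant zebrafish at 3 dpf are easier to pick after about two hours in dye-free water, because their olfactory placodes stay bright while those of siblings fade. Other dyes and mutants may behave differently.

If variation persists, use fixed-exposure images with a cutoff relative to controls. If measured intensities overlap between genotypes, critical experiments will still need genotyping.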